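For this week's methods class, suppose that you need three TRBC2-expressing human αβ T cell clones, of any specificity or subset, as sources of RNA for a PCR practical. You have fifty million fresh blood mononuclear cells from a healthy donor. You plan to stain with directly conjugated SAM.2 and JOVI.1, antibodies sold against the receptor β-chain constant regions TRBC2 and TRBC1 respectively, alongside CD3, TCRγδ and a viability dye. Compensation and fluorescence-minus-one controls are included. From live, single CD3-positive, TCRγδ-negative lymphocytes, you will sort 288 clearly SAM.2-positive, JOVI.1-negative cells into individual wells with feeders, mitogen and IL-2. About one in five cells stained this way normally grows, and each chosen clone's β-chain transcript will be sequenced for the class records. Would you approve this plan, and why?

What finally counts is the number of growing clones whose β-chain transcript contains TRBC2, and it needs to reach three. A sorted event must be a living αβ T cell, its staining must reflect its constant region, and it must grow enough to supply RNA.

Starting material is ample. TRBC2 cells normally make up roughly half or more of a healthy donor's αβ T cells, so fifty million mononuclear cells should contain millions of candidates. Antibodies against CD3 and the receptor could stimulate cells or impair their recovery, but the one-in-five growth rate already applies to cells stained this way. It predicts about 58 clones from 288 wells, and even a quarter of that yield would suffice.

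Staining could part company with constant-region identity. The two regions are very similar, so cross-reactivity or competition between the antibodies is conceivable, and a TRBC1 cell with little surface receptor might look JOVI.1-negative. However, the gate also demands CD3 and clear SAM.2 staining, with compensation and fluorescence-minus-one controls supporting the boundaries. Losing some true TRBC2 cells, or favouring particular subsets or variable regions, would distort a frequency estimate, but any three clones will serve here. Wrongly admitted cells would have to make up about nine in ten of the growing clones to threaten the supply, which is implausible with this gate.

Surface protein and RNA could also disagree, since a clone may transcribe a second, nonproductive β rearrangement, and an occasional well may receive two cells. The planned sequencing examines the very material the practical will use, so an unsuitable or ambiguous clone can be replaced from dozens of spares. Feeder RNA is unlikely to mislead once the clones have expanded, because conventionally irradiated feeders die away during the usual few weeks of culture.

Approval is warranted without additions. The yield has a wide margin, identity is confirmed independently of the antibodies, and obtaining three suitable clones is highly likely.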